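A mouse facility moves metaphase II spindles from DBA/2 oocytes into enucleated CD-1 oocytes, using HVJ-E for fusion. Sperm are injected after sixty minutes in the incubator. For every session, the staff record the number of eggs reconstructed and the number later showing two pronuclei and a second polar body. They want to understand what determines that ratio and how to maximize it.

Normal yield is roughly (1 − a) × f, where a is the fraction activated before sperm entry and f is ICSI-only success. Aspiration and fusion can raise a, and resting lets those eggs reach anaphase. Delivering sperm before either manipulation removes that window, so yield can approach f.

Therefore, inject intact recipients, immediately give 2.5 µM cytochalasin B for 5–10 minutes, and swap spindles. Fuse promptly, using 40–60 seconds of karyoplast exposure to HVJ-E and 3–5 minutes of contact, then wash thoroughly. Findings vary between laboratories, so verify the gain by running both sequences on age-matched eggs.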